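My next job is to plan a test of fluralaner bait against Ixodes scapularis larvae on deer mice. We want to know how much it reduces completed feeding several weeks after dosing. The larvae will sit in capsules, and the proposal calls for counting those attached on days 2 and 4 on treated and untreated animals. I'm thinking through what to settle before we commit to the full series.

An attachment count is a snapshot of whatever is visible and fixed to the skin, dead or alive. Between snapshots, larvae can leave, attach late or come into view. For these larvae on fipronil-baited white-footed mice, day 2 minus day 4 overstates efficacy under partial protection, but that isn't established for my drug and host.

So I'll check first, using a few controls and a few partly protected deer mice. Each will live over its own water moat, searched twice daily through day 4 and onward while live larvae feed. Then I'll compare each animal's subtraction result with its count of replete larvae.

If subtraction captures the same share in both groups and never gives zero for a mouse with survivors, I can use it per host as a rough index, confirming any 100% by recovery. If it fails either condition, I'll collect replete larvae throughout the series and calculate 100 × (C − T) / C from the mean recoveries per control (C) and treated mouse (T).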